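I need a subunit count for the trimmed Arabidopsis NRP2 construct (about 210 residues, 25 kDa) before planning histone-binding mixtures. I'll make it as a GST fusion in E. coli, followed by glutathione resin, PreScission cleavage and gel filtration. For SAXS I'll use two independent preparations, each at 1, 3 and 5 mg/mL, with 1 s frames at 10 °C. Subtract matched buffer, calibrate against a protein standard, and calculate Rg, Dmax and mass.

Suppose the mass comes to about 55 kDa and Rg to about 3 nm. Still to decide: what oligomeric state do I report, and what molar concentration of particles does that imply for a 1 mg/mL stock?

I get 55/25, or 2.2 subunits, so the question is whether calibration against an ordinary globular protein could be badly wrong for NRP2. Mass from forward scattering relies on similar contrast and partial specific volume, an accurate concentration, and independent particles. It does not require a globular shape. NRP2 should have ordinary protein contrast, and its concentration would have to be underestimated about twofold for a monomer to give this mass. An error of roughly 10 to 20% is much more plausible.

Could I be seeing an average of species? Residual GST is itself a dimer of about 52 kDa and could accompany NRP2 through gel filtration. But it would have to dominate the sample to disguise a monomer, which is unlikely if the glutathione resin retains the cleaved tag. Appreciable aggregation or repulsion between these acidic particles should show up in the low-angle data and concentration series.

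An Rg of 3 nm exceeds the roughly 2.3 nm I would expect for a compact 50 kDa protein. However, NAP1-family proteins form elongated, headphone-shaped dimers through a long helix, so I need no extra subunits to explain it.

I would report a homodimer, using the sequence mass of about 50 kDa for the conversion. A 1 mg/mL stock is then 20 μM in dimers, equivalent to 40 μM in subunits, and I would state the histone mixing ratios per dimer.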